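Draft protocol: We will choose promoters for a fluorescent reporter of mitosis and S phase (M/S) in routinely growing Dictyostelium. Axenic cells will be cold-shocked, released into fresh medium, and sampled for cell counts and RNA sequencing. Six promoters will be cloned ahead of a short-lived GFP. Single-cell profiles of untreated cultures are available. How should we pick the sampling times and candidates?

Comments: The reporter must work in undisturbed cells, but its parts will be chosen from disturbed ones. A treatment that lines cells up can also alter what they express, especially early on, when the alignment looks best. Counts are also a late signal, since cells transcribe their equipment before using it.

Your counts will draw you to the burst at 2–3 hours. That cycle is a poor copy of normal M/S expression, probably owing to the cold, and growth transcripts are peaking by its end. You could clone six promoters that report G2 growth. Choose from the hours preceding the second division, treating these times as provisional:

1. Sample hourly for ten hours, expecting the second division near 8 hours.
2. Bin genes by peak hour, and settle the windows by hypergeometric tests against markers from the untreated cells. Annotation won't suffice, because the 1-hour bin also looks mitotic.
3. Omit 0–2 hours, and keep genes that peak at 5–7 hours and significantly exceed their 3-hour level.
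4. Clone promoters from six whose transcripts fall sharply by 8 hours.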